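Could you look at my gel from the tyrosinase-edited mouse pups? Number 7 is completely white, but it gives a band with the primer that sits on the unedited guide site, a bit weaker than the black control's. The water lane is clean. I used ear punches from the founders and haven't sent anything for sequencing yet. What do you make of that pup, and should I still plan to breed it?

I'd still plan to breed it, since a fully white founder from a pigmented strain is very likely to transmit a null allele. I can't see the gel here, but your description suggests two explanations:

- The pup may be mosaic. Coat colour reports only on melanocytes, while an ear punch is mostly other cells, which may retain intact copies.
- A small indel or substitution may still let the primer extend at the usual 1.5 mM MgCl₂. Annealing 2 to 4 °C hotter or titrating MgCl₂ to around 0.8 to 1.0 mM can suppress this. Results vary between labs, so check both on wild type and a known small-indel mutant.

To distinguish them, sequence a roughly 500 bp flanking amplicon and look for wild type with ICE. Then cross to a Tyr albino, where white pups reveal transmission immediately, or to your background strain to keep it pure. Sequence the F1s, as they may inherit different alleles.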